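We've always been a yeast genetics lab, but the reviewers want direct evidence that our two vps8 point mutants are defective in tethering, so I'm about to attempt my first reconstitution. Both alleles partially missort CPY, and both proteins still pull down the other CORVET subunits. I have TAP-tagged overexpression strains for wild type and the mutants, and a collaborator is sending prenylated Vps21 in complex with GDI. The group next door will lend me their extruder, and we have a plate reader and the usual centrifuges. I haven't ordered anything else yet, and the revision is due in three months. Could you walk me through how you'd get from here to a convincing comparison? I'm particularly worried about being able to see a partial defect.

I'd compare CORVET titrations in a fluorescent liposome pelleting assay, because one saturating concentration can hide a partial defect.

Order lipids, 100 nm filters, GTP, GDP, IgG resin and TEV protease now. Budget for 10 mol% long-chain PI3P, since the customary 1 to 2% can leave even wild type near background. Combine it with dilinoleoyl PC (37.6%), PE (18%), PS (4.4%) and PA (2%), plus 18% soy PI, 8% ergosterol, 1% diacylglycerol and 1% rhodamine-PE. Palmitoyl-oleoyl or plain PC/PE versions can fail even with high PI3P.

Spend month one establishing wild type, checking that your strains overexpress all six subunits. Purify mutants alongside it and compare stoichiometry by Coomassie and gel filtration.

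Load Vps21 at about 1:1,000 protein to lipid using 1 mM GTP and 20 mM EDTA for 30 minutes at 30 °C, then add magnesium chloride to 25 mM. Incubate 0.2 mM lipid with pre-spun CORVET, in twofold steps from 6 to 200 nM, for 15 minutes in 150 mM salt. Spin at 1,000 g for five minutes and measure fluorescence lost from the supernatant. Include no-Rab, GDP and no-CORVET controls.

In month two, run all three complexes together on three liposome batches, using two independent purifications, and compare midpoints and plateaus. Half-strength wild type shows whether you can resolve a twofold defect.

If the mutants look normal, lower the Vps21 density or shorten the incubation. Keep month three for flotation, to separate poor recruitment from poor bridging, and for imaging clusters if pelleting proves insensitive.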